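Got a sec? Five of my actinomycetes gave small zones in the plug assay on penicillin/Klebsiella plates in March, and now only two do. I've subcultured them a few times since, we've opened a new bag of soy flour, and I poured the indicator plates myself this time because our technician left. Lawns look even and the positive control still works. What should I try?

I'd suspect the indicator plates first. Deeper agar, a heavier inoculum or weaker penicillin can erase small zones while a strong control still works.

1. Repour from the technician's notes, using a measured volume, a standardised inoculum and fresh penicillin added below 50 °C. Check which dose they used, as the usual 6 µg/mL penicillin G can miss weak producers. Compare zones with March's, since shrinkage of the control and both remaining positives points to the plates.
2. Revive the three lost producers from your earliest stocks, because actinomycetes often lose production on subculture.
3. Grow those beside the current cultures on old and new soy flour (or another brand), then assay them together to separate strain from medium effects.

If they stay negative, compare 0, 6 and 60 µg/mL penicillin, checking that the lawn stays even. Also sample on days 4, 7 and 10 and test concentrated extracts. A weak clavulanate disc on every plate will reveal future drift.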